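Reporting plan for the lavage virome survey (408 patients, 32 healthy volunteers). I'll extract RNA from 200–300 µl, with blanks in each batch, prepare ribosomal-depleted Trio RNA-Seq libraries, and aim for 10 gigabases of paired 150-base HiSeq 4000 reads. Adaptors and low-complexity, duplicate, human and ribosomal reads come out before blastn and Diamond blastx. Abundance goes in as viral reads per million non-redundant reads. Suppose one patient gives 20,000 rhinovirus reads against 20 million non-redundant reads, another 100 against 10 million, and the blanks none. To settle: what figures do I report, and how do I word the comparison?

The arithmetic gives 20,000 divided by 20, or 1,000 reads per million, and 100 divided by 10, or 10 reads per million. If that comparison proved misleading despite clean blanks, I would look first at amplification and filtering, since blanks contain no virus whose recovery could be distorted. Low-input amplification is uneven, and duplicate removal can compress high counts from a small genome. However, a roughly 7 kb genome allows far more than 20,000 distinct pairs of fragment ends, so paired deduplication should be well short of saturation. Residual bias might shift the ratio by roughly a few fold, but is unlikely to create a hundredfold gap between identically processed samples.

The blanks also cannot see the denominator. A lavage rich in inflammatory cells contributes more host RNA and lowers the viral share, while saline recovery varies between patients. These differences can be large, so they would matter to a claim about copies per millilitre, although they leave relative abundance valid.

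Finally, the 100 reads could have hopped from another library. If these two shared a lane, that would require about 0.5% of the stronger sample's count to land in one recipient, which is high once hopping is spread across a pool. Empty blanks in that lane would make it less likely still, and a different rhinovirus type would exclude that source.

Report 1,000 and 10 rhinovirus reads per million non-redundant reads, with the raw counts and a statement of whether the denominator includes human reads. I would write: "Rhinovirus relative abundance was approximately 100-fold higher in the first patient's library than in the second (1,000 versus 10 reads per million non-redundant reads); no rhinovirus reads were detected in the blanks." Reserve "viral load" for a calibrated measurement such as RT-qPCR.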